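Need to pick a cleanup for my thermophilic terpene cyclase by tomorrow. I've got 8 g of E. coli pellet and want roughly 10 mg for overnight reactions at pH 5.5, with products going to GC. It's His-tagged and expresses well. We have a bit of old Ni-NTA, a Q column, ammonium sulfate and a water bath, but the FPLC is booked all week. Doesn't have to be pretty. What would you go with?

I'd use gravity Ni-NTA on unheated lysate, which takes a day and needs no FPLC. The water bath is tempting, but heat-enriched enzyme can look fine at neutral pH and then precipitate at pH 5.5, possibly through leftover host material or subtle heat damage. Your cyclase may tolerate it, but with a tag and good expression you don't need the risk.

1. Lyse in 40 mL of 50 mM HEPES, 300 mM NaCl, 10 mM imidazole, pH 7.5, with DNase and a little magnesium, then spin hard. Skip detergent, which complicates extraction and GC.
2. Mix the supernatant with 2 mL of resin for 30 to 60 minutes. If the resin has lost its blue-green colour, strip it with EDTA and recharge with nickel first.
3. Pour into a column or plugged syringe, wash with 30 mL containing 25 mM imidazole, and elute with 250 mM at pH 7.5. Keep the flow-through until you've seen a gel.
4. Dialyse or desalt at pH 7.5, since leftover imidazole will raise your reaction pH. Acidify only when assembling reactions, and check the final pH.

Before committing substrate, hold a little enzyme in reaction buffer at working concentration and temperature overnight, spin, and compare supernatant and pellet on a gel. Include magnesium if your cyclase needs it, and run an enzyme-free control, as prenyl diphosphates hydrolyse in warm acid.

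If the resin is dead, run the desalted extract over Q at pH 8 by syringe, eluting in NaCl steps from 0.1 to 0.5 M. Heating first for 15 to 20 minutes at 60 to 65 °C, well below the enzyme's melting temperature, lightens the load, provided a small heated sample passes the same solubility check.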